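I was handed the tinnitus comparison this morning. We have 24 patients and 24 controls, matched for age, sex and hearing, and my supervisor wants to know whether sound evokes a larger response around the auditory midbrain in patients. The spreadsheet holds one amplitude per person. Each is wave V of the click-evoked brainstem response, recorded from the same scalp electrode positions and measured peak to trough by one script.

A hasty result could credit tinnitus with an increase that depends on how the colliculus was outlined, if these were fMRI amplitudes. That risk arises when a drawn boundary determines which few voxels get averaged, and I would then try a template while holding selection constant. But my numbers come from scalp electrodes. Nobody outlined a nucleus or ranked voxels, so there is no mask to vary. I'll check recording quality, run the usual group comparison on wave V amplitude, and report both means and the difference with its confidence interval.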